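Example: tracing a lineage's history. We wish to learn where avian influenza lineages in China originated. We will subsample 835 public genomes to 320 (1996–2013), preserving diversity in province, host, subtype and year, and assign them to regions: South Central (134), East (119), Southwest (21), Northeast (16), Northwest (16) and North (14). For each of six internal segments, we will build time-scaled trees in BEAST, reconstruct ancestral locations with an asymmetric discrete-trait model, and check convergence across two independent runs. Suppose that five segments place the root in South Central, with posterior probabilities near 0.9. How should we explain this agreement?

Let's start with what the discrete-trait model was built from. It borrows the mathematics of nucleotide substitution, treating location as a character that changes along branches. That works for nucleotides because we don't usually choose sequences according to the base they carry. Here, location strongly determines whether a virus gets sequenced, yet the model reads the resulting counts as evidence about movement and ancestry.

How uneven are we? South Central supplies 42% of the tips and East 37%, while each other region supplies only 4–7%. A source with 14 genomes across 18 years could easily have lost all its early branches to sparse surveillance, leaving its remaining viruses looking like imports. The small gap between 134 and 119 would hardly produce 0.9 by itself, but dates matter too: the oldest tips pull hardest on the root, and early Chinese surveillance was concentrated in the south. Subsampling for diversity cannot restore viruses that nobody collected.

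Can five segments rescue us? Reassortment gives them partly different trees, but they still share much of their history, and all come from the same 320 isolates with the same places and dates. Any sampling bias is therefore repeated in each. Converged runs show that we have computed the posterior consistently, and 0.9 expresses confidence only within that model.

So we should explain the agreement as something shared sampling could readily produce, whether or not South Central was the source. A southern origin is biologically plausible, but we have neither five independent confirmations nor a 90% probability of the true origin. We should shuffle tip locations to see what the counts alone favour, rerun with regions balanced within time periods, and compare a structured coalescent model, ideally including an unsampled population. Until the result survives those checks, we report South Central only as the reconstructed root of this sample, with the geographic origin unresolved.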